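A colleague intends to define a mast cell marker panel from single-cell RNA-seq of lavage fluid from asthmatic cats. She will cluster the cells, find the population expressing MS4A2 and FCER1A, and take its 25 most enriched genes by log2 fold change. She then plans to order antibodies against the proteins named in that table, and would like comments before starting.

The clustering plan is sound, but ordering from symbols alone assumes that each one names the right protein. In horse lavage, under at least one version of the EquCab3.0 annotation, a top mast cell marker is labelled RET yet is probably a tryptase. That does not establish any error in cats, although it justifies a quick look before spending money.

She should search the exact feline annotation used for counting for tryptase entries, including TPSAB1 and TPSB2. If one is named and has counts, she can use it. If none does, examining the proteins behind unexpected top markers is worth trying, though it has not been validated as a general remedy. She can align them with human NP_003285.2 and NP_077078.5, looking for close similarity, roughly 275 residues and the catalytic His-Asp-Ser triad. A true RET kinase would be about four times as long.

I recommend proceeding with this addition. Any tryptase match should enter the panel as tryptase, with its annotated symbol in parentheses, and its antibody should be chosen accordingly.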